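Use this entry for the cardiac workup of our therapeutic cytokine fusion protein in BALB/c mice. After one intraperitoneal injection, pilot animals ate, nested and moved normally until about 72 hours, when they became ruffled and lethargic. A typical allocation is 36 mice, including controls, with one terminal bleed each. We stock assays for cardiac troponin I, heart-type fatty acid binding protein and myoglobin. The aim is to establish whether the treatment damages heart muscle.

1. **Schedule the main bleeds while mice still look well.** Here, that means before 72 hours. Markers can be high during this silent interval and normal once animals are sick, because leakage subsides while damage persists. Injury may also take hours to start, so pairing a one-hour bleed with one at illness can miss it entirely.

2. **Collect at about 24 and 48 hours, adding 6–8 hours if possible.** Troponin falls after 36 hours in some labs' hands and remains clearly raised at 48 in others, and these times cover both patterns. Three times allow six treated and six control mice each. If signs in a new batch approach 24 hours, bring that bleed forward.

3. **Check the timing locally when animals are available.** The evidence is narrow and mixed, so it may not fit this protein. Try 2, 6, 12, 24, 36, 48 and 72 hours, as humane endpoints permit. Keep the earliest clear rise and a later time that is still elevated.

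4. **Add a sick-animal group only after covering the earlier times.** Markers sometimes remain high during illness, but a normal value then cannot exclude injury.

5. **Bleed vehicle controls identically at every time.** Handling and collection affect the readings. Avoid cardiac puncture, which can release markers from the heart.

6. **Look for agreement, weighting troponin most.** The other two proteins also come from skeletal muscle.

7. **Fix some heart in glutaraldehyde for electron microscopy.** Include mice euthanized later for illness. Do not expect routine histology to catch what a mistimed bleed missed, since it can look normal even when markers are high. Echocardiography at one day can also be unrevealing. Neither overrules raised troponin.

8. **Name the sampled hours in any negative report.** Release could have occurred outside them.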